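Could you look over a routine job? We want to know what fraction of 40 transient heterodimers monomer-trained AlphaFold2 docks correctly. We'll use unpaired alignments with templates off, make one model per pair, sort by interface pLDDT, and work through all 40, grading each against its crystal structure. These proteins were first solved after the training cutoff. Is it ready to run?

Memorised structures would be the usual worry, but yours postdate training and you supply no templates.

You are also ordering predictions by the predictor's own confidence, which can mix roughly right answers with wrong ones. That does harm when rank decides what gets kept or believed. With these dimers, interface energy after constrained relaxation can make the separation better than interface pLDDT. Results differ between labs, so anyone selecting models by score should check that on solved complexes.

Your ranking, however, only sets the order of inspection. A good model may well land near the bottom, but it still meets its crystal structure, and the total is unchanged. Run it as planned, grade every model by the CAPRI criteria, and report the fraction reaching medium or high accuracy.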